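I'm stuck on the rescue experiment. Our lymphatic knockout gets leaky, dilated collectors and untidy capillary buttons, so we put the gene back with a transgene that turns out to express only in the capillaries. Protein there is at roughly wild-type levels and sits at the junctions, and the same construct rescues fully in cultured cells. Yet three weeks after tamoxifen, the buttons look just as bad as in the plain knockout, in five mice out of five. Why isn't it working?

My best bet is that the button defect is secondary to the collector failure, which your transgene leaves untouched. Badly damaged collectors can disorganise buttons even in genetically normal capillaries, possibly by impairing drainage. In young ears this can happen within two weeks, so your timing fits. With normal protein levels, correct localisation and rescue in culture, five failures out of five suggest that capillary expression simply isn't sufficient. The gene could still be needed in both places.

Timing is the next possibility. If the transgene also depends on tamoxifen, there may be a gap between losing the endogenous protein and making the replacement, and buttons may recover slowly. Stain during the first week to look for that gap, and examine a few mice at six to eight weeks. Least likely, the construct lacks something buttons need, because of its isoform or tag. Cultured cells generally make continuous junctions, so that rescue doesn't test button formation.

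The quickest check is to inject about a microlitre of fluorescent dextran into the ear tips of controls, knockouts and rescued mice, then stain for junctions and valves. Equally poor drainage and capillary dilation in both mutant groups would fit a secondary effect, especially if the worst buttons feed the worst collectors. Harvests at roughly days 4, 7 and 14 would show whether the collectors fail first.

The decisive experiment is to separate the two compartments genetically. If deleting in collectors spoils buttons in capillaries that retain the protein, the collector defect is enough. Pdgfb-CreERT2 induced at three weeks targets ear collectors and spares lymphatic capillaries, but also deletes in blood vessels, so check those too. Valve-only deletion can leave collector walls intact, so normal buttons there would not exclude a secondary effect. Restoring the gene throughout the lymphatics should rescue both compartments, and if it fixes only the collectors, revisit the construct. Map any new driver with a reporter first.

If new crosses would take too long, give your existing knockout a single low tamoxifen dose, starting around a tenth of normal, to delete scattered cells, and confirm that collectors and drainage stay healthy. Normal buttons between cells confirmed to lack the protein would argue strongly for an indirect effect.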